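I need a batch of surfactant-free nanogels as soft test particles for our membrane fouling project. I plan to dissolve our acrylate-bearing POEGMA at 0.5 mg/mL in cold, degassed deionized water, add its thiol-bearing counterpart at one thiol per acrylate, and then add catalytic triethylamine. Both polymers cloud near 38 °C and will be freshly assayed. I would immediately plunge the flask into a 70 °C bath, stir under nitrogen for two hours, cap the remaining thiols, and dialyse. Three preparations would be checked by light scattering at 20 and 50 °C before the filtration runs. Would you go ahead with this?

Your main risk is that the polymers react before they collapse into particles, since the base goes in while both are dissolved. At 0.5 mg/mL, however, the chains are well below overlap and the reactive groups are dilute, so a brief spell in the cold should produce a little branching at most. Once the flask passes 38 °C, the matched cloud points should bring both polymers into the same globules, where the much higher local concentration favours crosslinking. Fresh assays and nitrogen take care of the likeliest cause of poor stoichiometry, which is thiol oxidation.

Aggregation without surfactant is also conceivable, but rapidly heating dilute POEGMA far past its cloud point tends to give small globules that merge only slowly. With almost no salt present, even a little surface charge from thiolates should help keep them apart. Ester hydrolysis would concern me with excess base or overnight heating, though much less with catalytic amine for two hours. Capping then limits disulfide bridging between particles, and dialysis removes small molecules that could affect your membranes.

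I cannot predict the exact diameter, which will depend partly on how quickly the flask heats, but your three preparations will show whether it is reproducible. The two measurement temperatures also address the most misleading outcome, namely globules that look like nanogels while hot but never crosslinked. Those would fall apart into chains at 20 °C, whereas true nanogels should persist in a swollen state and shrink at 50 °C.

Yes, I would go ahead exactly as you describe.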